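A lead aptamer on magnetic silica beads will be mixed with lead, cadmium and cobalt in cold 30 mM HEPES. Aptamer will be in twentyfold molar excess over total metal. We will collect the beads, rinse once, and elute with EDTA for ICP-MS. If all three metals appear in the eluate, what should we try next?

Saturation is the obvious suspect in a poor separation, but the twentyfold excess excludes it.

More relevant is the expanse of supposedly neutral material touching a dilute sample, since many loose contacts can outlast a rinse. In nuclear import assays, protein similarly survives washing on cell debris unless the mixture contains a blocker. Here, silica and DNA phosphates may hold all three metals, making a selective aptamer look unselective.

On Sepharose, DNA in dilute buffer retains divalent metals independently of sequence. Magnesium chloride suppresses this, giving about 80% lead recovery against 10% on control DNA. For silica, that remedy needs testing.

1. Prepare aptamer, poly-T and bare beads.
2. Load at 4 °C in 5 mM MgCl₂, pH 6.0, and start with 5 mL of washes per 30 mg.
3. Measure every metal in every fraction.
4. Accept the medium only if competitors wash out and lead stays mainly on aptamer beads.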